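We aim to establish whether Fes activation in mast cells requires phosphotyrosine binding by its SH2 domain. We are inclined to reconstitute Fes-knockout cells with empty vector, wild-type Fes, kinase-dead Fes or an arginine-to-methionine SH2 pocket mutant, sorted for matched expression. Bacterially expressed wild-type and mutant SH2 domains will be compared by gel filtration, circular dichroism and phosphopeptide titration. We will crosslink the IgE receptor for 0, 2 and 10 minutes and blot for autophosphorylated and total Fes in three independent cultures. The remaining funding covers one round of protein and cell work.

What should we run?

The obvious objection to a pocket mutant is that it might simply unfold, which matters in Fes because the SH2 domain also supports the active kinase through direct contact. Could the mutant pass your protein checks and still have lost that contact? It could, because gel filtration reports size, circular dichroism reports overall secondary structure, and titration reports on the pocket. None examines the surface facing the kinase. Removing a partly buried charge might shift that surface, and the blot would then look just as it would if binding were required. This is only a possibility, but your conclusion depends on excluding it.

Since you are already expressing both domains in bacteria, label them with nitrogen-15 and record ligand-free HSQC spectra under identical conditions. Use backbone assignments to map shifted or missing peaks onto the active-state structure, and run the four cell lines as planned.

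If changes stay within the pocket, lost induction in a nonbinding mutant supports a binding requirement. If they reach the kinase contact, they do not prove it is weakened, but the mutant is potentially confounded. You should then report only that activation needs an intact pocket.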